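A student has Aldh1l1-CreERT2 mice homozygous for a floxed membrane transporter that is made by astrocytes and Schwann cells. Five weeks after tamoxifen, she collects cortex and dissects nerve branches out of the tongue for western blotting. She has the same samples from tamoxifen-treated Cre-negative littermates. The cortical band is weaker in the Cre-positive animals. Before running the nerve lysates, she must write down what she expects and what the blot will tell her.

**1. What should she predict?** Predict a weaker nerve band in Cre-positive mice, and use the Cre-negative nerves as the intact reference. Calling this an astrocyte line suggests that nerve lanes will match. However, S100-positive tongue Schwann cells can express Aldh1l1, and the driver can lower a floxed protein in tongue nerves.

**2. Would a substantial remaining band mean that Schwann cells escaped?** No. Lysate also contains any axonal or vascular transporter, along with protein made before deletion. If Schwann cells supply half the signal and half of them lose both alleles, three quarters remains even after complete turnover. If the band is unchanged, she should confirm brain induction and test nerve DNA for the recombined allele.

**3. How can she establish the driver's reach in her animals?** She should co-stain tongue for Aldh1l1 and S100 and, ideally, count Cre reporter activation among SOX10-positive nerve cells. The evidence is limited to staining for one floxed protein, with marker overlap shown in tumor-bearing tissue, so the size of any decrease in healthy tongue needs measuring.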